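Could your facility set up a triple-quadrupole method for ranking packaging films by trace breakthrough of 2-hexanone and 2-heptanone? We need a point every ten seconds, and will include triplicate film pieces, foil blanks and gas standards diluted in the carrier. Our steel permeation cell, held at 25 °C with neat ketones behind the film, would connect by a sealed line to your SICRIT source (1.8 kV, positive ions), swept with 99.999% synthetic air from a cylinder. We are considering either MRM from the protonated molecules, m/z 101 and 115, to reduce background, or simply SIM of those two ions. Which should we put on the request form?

Both options depend on the source making protonated ketones, so it is worth following what actually reaches the discharge. The steel cell and line could adsorb some ketone and delay its arrival, but these compounds are volatile and every film shares that path. Neat liquid may swell a film, which is part of the challenge you have chosen. Leaks around the seal would show in the foil blanks.

What does the cylinder air do besides sweep the cell? It is also the gas from which the plasma makes its reagent ions. Protonation in a dielectric barrier discharge relies largely on hydronium and its water clusters, usually supplied by ambient humidity. Air of this grade typically holds only a few parts per million of water, your sealed line excludes room air, and neat ketones supply almost none.

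Meanwhile, a discharge in nitrogen and oxygen makes NO+ and O2+. With so little water, ketones may form NO+ adducts at m/z 130 and 144, or undergo charge transfer and fragment. Residual moisture may still give some protonation, but it could be weak and drift as the tubing dries. SIM and MRM would then both miss early breakthrough.

Would your controls rescue this? Standards in the same carrier would reveal poor sensitivity without curing it, and a clean foil blank would look like an excellent barrier either way.

Adding water addresses the cause, but where it enters matters. Humidifying the sweep before the cell could plasticise polyamide or EVOH and change your ranking. A small, constant humidified flow joining after the cell leaves the films dry, at the cost of slight dilution. With protonation secured, MRM should reject background better at these low masses, and ten seconds is ample for both compounds.

Request MRM from m/z 101 and 115, with humidified make-up air added between cell and source for samples, blanks and standards alike. During setup, take one full scan of a dilute standard. If the protonated molecules dominate, optimise the transitions and proceed; if 130 and 144 remain prominent, raise the humidity first.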